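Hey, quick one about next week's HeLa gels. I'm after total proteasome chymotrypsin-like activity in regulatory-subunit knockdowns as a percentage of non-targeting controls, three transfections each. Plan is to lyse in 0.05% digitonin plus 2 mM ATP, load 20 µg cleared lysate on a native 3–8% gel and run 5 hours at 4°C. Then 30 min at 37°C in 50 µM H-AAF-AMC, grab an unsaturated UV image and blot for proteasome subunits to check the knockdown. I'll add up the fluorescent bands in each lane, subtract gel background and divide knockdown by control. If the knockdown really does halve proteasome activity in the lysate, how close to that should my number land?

My first question is which enzyme will make those bands glow. Digitonin, ATP and a cold native gel should preserve proteasomes well, but H-AAF-AMC has a free amino terminus. That makes it the standard substrate for tripeptidyl peptidase II (TPPII), which removes Ala-Ala-Phe in one step and releases AMC. Proteasome chymotrypsin-like activity is normally measured with an N-blocked peptide such as Suc-LLVY-AMC.

Would the gel rescue the measurement? HeLa cells contain TPPII, and it forms a complex of several megadaltons that can give an active band high in the gel, near or above the capped proteasomes. Aminopeptidases may add faster bands. Proteasomes might cleave a little of this substrate, but they would need to supply nearly all the signal for the summed ratio to work, and I expect them to be a minor contributor. If they supplied roughly a tenth, halving their activity would give 95% of control. The blot could confirm a perfectly good knockdown without revealing that the fluorescence came from another enzyme.

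I also wonder about free 20S, which can accumulate when regulatory subunits are depleted. Its gate is mostly closed, so adding SDS to the assay would activate it and could mask the loss of 26S activity even with the right substrate.

So I would not expect your number to land near 50%. It will probably be near 100%, or higher if TPPII rises in compensation. I would switch to 50 to 100 µM Suc-LLVY-AMC with ATP and magnesium in the overlay, quantify without SDS, and match the bands to a 20S subunit blot. A parallel sample treated with epoxomicin should lose those bands. With those changes, a true halving should read reasonably close to 50%.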